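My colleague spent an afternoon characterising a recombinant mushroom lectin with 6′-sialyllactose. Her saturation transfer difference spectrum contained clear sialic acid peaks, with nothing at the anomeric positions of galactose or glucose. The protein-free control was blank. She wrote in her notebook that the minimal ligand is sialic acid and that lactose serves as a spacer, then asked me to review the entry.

The entry goes beyond the evidence, because she never offered the lectin sialic acid without its neighbour. Galactose can make necessary contacts while its resolved protons remain too far from the protein to receive saturation. Its hydroxyl protons exchange away in D2O, and other informative protons overlap.

She should compare 6′-sialyllactose, 3′-sialyllactose and 2-O-methyl-α-Neu5Ac in separate, matched tubes, using 2 mM ligand, 40 µM lectin and 2 s saturation at 288 K. For resolved peaks she should calculate (Ioff − Ion)/Ioff, leaving the rest undetermined.

Binding by all three would justify calling sialic acid sufficient. Binding by the original alone would implicate galactose and its linkage. If just the 3′ isomer fails, a clash is plausible, and if just the glycoside fails, the lectin probably needs additional contacts available with either linkage.

A blank means only that binding was undetected at 2 mM, and very slow release can also cause one, so an affinity measurement should follow. There is little evidence on how often silent neighbours matter, but two more ligands would test her case.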